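How can something break without anyone noticing? Lamin proteins assemble into a lining for the cell nucleus, but many also have a greasy tether to its membrane. A mutant that assembles badly can stay tethered in the right place and look healthy under the microscope.

The Golgi, the cell's dispatch centre, offers another answer. Disable part of its sorting machinery and shipments may leave on time, through tubules that carry them out unsorted. Both failures are hidden by a second way of reaching the same visible result.

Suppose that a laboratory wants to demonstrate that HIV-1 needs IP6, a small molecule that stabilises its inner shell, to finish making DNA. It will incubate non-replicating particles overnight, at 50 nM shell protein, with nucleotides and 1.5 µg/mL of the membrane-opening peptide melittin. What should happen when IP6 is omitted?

Only the finished product is counted, so any alternative protection will disguise the omission. IP6 stands where lamin assembly or sorting stood, and remnants of the particle's membrane possibly serve as tether or bypass. Expect DNA to persist, making IP6 seem less important than it is.

The limited evidence puts this behaviour below about 2.5 µg/mL melittin at this particle concentration. Opening particles enough to make DNA does not necessarily make them need IP6. The laboratory should start near 10 µg/mL, test doses from 1 to 20 with and without 40 µM IP6, and choose one where the fold difference has reached its maximum while IP6-supplied particles still make abundant DNA.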